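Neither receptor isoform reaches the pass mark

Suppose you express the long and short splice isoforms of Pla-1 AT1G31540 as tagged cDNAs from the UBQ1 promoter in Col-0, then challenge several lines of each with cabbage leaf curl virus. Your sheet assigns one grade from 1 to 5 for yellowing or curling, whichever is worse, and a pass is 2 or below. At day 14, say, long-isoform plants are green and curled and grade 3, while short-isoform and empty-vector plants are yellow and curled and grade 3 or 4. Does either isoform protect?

The long-isoform plants are green while the controls are yellow. Your grade conceals most of that difference, because established curling gives a 3 regardless of color. The long isoform greatly reduces yellowing and lowers viral DNA roughly tenfold or more through two weeks, while leaving curling nearly unchanged.

Regrade about ten plants per line, giving each symptom its own value from 1 for absent to 5 for severe almost throughout. Test each against infected empty-vector plants by Mann–Whitney. In a repeat, score at days 10, 14 and 28, as small curling differences can disappear by two weeks and protection from yellowing weakens by four. Include mocks, and suspect the transgene if they curl.

Run qPCR on young leaves and apices at days 8 and 14, and divide control load by line load. If you delivered the virus with Agrobacterium, confirm protection by bombardment. Check protein before trusting a negative line, bearing in mind that the short isoform accumulates without protecting.

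Drop the pass mark, and call an isoform protective when independent lines show less virus and at least one reduced symptom.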